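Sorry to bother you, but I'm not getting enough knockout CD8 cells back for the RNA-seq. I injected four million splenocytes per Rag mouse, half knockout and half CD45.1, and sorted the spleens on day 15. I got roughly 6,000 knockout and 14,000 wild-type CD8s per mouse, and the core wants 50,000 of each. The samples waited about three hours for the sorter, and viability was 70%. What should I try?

Ask the core about a low-input library prep first. Kits such as SMART-Seq work well with 1,000 to 5,000 cells, so your yield is already enough, and any cells you saved may be usable.

Your biggest avoidable loss is probably handling, given the wait and 70% viability. Time the harvest to your sorter slot, keep cells on ice in medium with serum, and enrich CD8s by magnetic negative selection to shorten the sort. Use a viability dye and a 100 micron nozzle, and collect directly into the core's preferred lysis buffer, since small pellets are easily lost.

The input is also small, as two million splenocytes contain only about 200,000 CD8s. If the design allows, transfer one to two million purified T cells per genotype, and harvest lymph nodes along with the spleen.

To see which matters more, count donor CD8s with beads in a fresh aliquot of spleen. Plenty there means you are losing them in processing or sorting, while few means you should raise the dose and check your injections.

If 50,000 is firm, pool mice according to the knockout yield, keeping at least three independent pools. You would currently need nine mice per pool, so improve recovery first.

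The knockout's shortfall may not be a phenotype, since CD45.1 CD8s can outcompete even wild-type CD45.2 cells this much in CD45.2 Rag hosts. Stain the input mix and include a wild-type littermate versus CD45.1 group, sequencing it too so you can separate gene effects from strain differences.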